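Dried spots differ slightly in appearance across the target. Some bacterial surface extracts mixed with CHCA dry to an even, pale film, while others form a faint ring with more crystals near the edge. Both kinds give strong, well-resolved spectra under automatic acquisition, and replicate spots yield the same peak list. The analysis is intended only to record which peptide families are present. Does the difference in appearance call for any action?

No action is needed. Both kinds of spot give strong, well-resolved spectra and the replicates agree, which is all you need to record which peptide families are present.

The faint ring is an ordinary drying effect. Liquid flows towards the edge of an evaporating droplet and carries material with it, and small differences in salt, solvent or surfactant content change how much ends up there. Surface extracts naturally vary in these respects. Uneven crystals would matter more if you were comparing amounts by peak intensity, but your automatic acquisition is evidently sampling both kinds well enough.

Keep the same preparation and settings, and score the families from the spectra you already have.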